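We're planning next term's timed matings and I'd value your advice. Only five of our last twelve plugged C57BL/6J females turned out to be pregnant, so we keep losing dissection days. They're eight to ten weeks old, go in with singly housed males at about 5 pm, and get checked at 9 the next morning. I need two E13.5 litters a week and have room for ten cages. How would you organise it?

I'd aim for four or five plugs a week and confirm pregnancy by weight before committing to a dissection. Five of twelve is lowish, but plugs without pregnancy are common in C57BL/6J. At that rate, five plugs give at least two litters only about 70% of the time, so improving conception matters too.

- Use seven cages for single stud males and three for grouped females, including plugged ones.
- Choose proven males aged three to eight months and rest them for several days after a plug. Check whether your failures cluster by male, and replace any with three empty plugs in a row.
- Give females soiled male bedding three days before pairing, then choose those with a swollen, pink, moist vaginal opening.
- Put one or two with each male at 5 pm on two consecutive nights. Check by 8 am, as plugs fall out, and separate them each morning.
- Count noon on plug day as E0.5. Monday and Tuesday pairings give Monday and Tuesday dissections two weeks later.
- Weigh at plugging and at E7.5 to E10.5. A gain of about 2 g or more suggests pregnancy, which you can confirm by palpation at E12.5. Reuse females that are clearly empty.

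If you still fall short, add a third pairing night. For dates that cannot slip, order timed-pregnant females.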